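Anyone watching citrus psyllids survive a droplet of fully dissolved, greasy insecticide might call the compound useless. Yet a trace of surfactant can make the same dose lethal, probably by helping it spread over and enter the insect's waxy coat.

Immunologists can be similarly fooled. Antibody staining of the receptor TIM-3 fades on cultured T cells even as the total amount climbs, because older cells keep much of it inside, beyond the antibody's reach. Both assays measure access along with the thing of interest.

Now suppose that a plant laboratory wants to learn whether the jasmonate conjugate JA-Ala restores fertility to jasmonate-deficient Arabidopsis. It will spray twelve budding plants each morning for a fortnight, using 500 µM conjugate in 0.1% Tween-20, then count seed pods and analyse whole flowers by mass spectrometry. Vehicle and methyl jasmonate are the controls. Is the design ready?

The closed bud covers the anthers much as wax covers the insect, so barren plants could wrongly condemn JA-Ala. Neither earlier case supplies a cure, since surfactant is already present, and buds can't be fixed and permeabilised like cells and still set seed.

The design needs another control. Sprayed methyl jasmonate works dependably, but jasmonic acid works poorly and the true hormone, JA-Ile, hardly at all, probably for want of access. Detecting compounds in whole flowers doesn't show that they reached responsive anthers. Pilot 500 µM JA-Ile on at least six plants, expecting failure, then explore unproven routes such as dosing inside buds. Interpret a JA-Ala negative only when JA-Ile, given identically, restores fertility.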